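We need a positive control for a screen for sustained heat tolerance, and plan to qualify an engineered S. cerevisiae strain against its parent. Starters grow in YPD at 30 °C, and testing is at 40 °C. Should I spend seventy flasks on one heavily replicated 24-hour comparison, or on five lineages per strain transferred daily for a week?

Your first option scores cells just out of different conditions, and a cell's recent life can mask a real effect. Rat insulin-producing cells, after about a week in serum-free culture, can stop dividing in response to glucocorticoids. The reason is unknown, and extra replicates won't recover the response.

For you, the relevant past is the 30 °C starter. A heat benefit can be undetectable for a day or two afterwards, possibly because both strains still use material made in the cool. You might reject a perfectly good control.

Take the week. Keep all ten lineages at 40 °C, measuring and diluting to OD600 0.1 every 24 hours, even if the first two passages show nothing. Go beyond seven if densities haven't settled, then compare the strains using each lineage's average over the last three.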